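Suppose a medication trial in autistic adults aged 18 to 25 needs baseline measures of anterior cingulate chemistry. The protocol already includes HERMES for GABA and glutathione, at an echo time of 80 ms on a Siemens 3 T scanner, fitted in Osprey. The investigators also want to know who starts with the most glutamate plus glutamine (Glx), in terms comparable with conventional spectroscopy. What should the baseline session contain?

Start from the acquisition. HERMES collects four subspectra, which are all added for the sum, or added and subtracted for the GABA difference spectrum. Each combination yields a Glx estimate, H. Conventional short-echo-time PRESS yields another, P. In this age group and setup, neither H reliably ranks people as P does.

Now try a calibration, H′ = aH + b, with a positive. For any two participants, H′₁ − H′₂ = a(H₁ − H₂). The sign is unchanged, so every misordered pair stays misordered.

Why do they disagree? The echo times may capture different mixtures of glutamate, glutamine and overlapping signals, or true differences between people may be small relative to error in all three measures. Neither explanation is settled, and the calibration fails under either.

What needs testing is therefore order. Since results vary between labs, collect same-voxel paired scans and compute each H's Spearman correlation with P, with confidence intervals. A convincingly strong correlation supports substitution for ranking alone. Build the baseline session around same-voxel PRESS at 35 ms as the primary Glx measure.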